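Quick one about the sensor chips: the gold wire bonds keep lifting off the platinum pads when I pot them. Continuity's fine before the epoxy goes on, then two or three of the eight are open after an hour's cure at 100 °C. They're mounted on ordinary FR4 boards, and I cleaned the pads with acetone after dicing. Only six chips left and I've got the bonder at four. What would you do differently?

Skip the 100 °C cure today. Most likely the bonds are marginal, and the epoxy and FR4 pull them off as they expand and contract. Use a small amount of slow, room-temperature epoxy, dispensed beside the wires so it flows around them, and give it its full cure time. Neutral-cure electronics silicone is gentler still, though less dependable for long immersion.

Before four, clean the pads again, because acetone leaves residue and gold bonds less readily to platinum than to gold. Use fresh acetone, isopropanol and deionised water without drying in between, then blow dry. Add a few minutes of oxygen or argon plasma, or 15 minutes of UV ozone, if any sensor coatings can tolerate it.

Make sure the chip is rigidly glued and the board firmly clamped, since movement wastes ultrasonic energy. Keep the stage around 100 to 110 °C, as ordinary FR4 softens not far above that. Pull a few test bonds, looking for at least 3 grams-force with 25 µm wire and breaks in the wire itself. If they lift, raise power and time gradually. Double up wires where there's room.

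Pot just one chip, checking continuity wet and cured. Opens while wet implicate dispensing, and later ones implicate cure stress. If gold still won't hold, try aluminium wedge bonds, or silver epoxy on large pads, which may also rescue your failed chips.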